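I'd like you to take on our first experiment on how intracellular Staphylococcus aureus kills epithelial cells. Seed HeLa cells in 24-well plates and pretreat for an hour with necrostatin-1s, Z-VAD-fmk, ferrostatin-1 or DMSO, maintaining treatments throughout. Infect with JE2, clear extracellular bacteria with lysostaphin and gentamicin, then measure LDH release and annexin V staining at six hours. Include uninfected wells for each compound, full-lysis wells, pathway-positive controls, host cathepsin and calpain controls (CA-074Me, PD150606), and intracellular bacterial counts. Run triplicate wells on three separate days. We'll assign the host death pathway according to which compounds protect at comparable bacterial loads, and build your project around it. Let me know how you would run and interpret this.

Several ordinary problems are already covered. Uninfected wells reveal compound toxicity, full lysis scales LDH release, and lysostaphin with gentamicin limits killing from outside. HeLa cells commonly lack RIPK3, but a necroptosis-positive control in the same cells would expose that limitation. Annexin V also labels ruptured cells, so it supports a measurement of death without establishing apoptosis.

The larger risk lies in assuming that protection comes from a host target. Infected wells also contain bacterial enzymes, and the compounds are present throughout. JE2 secretes the papain-like cysteine proteases staphopain A and B, which could contribute to killing from within. Z-VAD-fmk has a cysteine-reactive group and inhibits some papain-like enzymes as well as caspases, so it might protect by disarming a bacterial protease. Bacterial counts could remain unchanged, because equal numbers do not guarantee equal toxic activity.

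CA-074Me and PD150606 help address host cathepsins and calpains, but cannot exclude this explanation. Their failure to protect would make caspases look responsible while leaving staphopains untested, and protection by the E-64-related CA-074Me could itself involve a bacterial target. Pathway-positive controls only show that each compound inhibits its intended pathway. Washing out the drugs before infection would also be ambiguous, since inhibitor can persist and caspases are activated later.

I would run the screen as planned, with two checks before building the project around a hit. First, reproduce protection by disrupting the host pathway genetically, for example by deleting caspases 3 and 7 for an apparent apoptotic result, and see whether the compound still adds protection. Second, test any protective protease inhibitor directly against purified staphopains at the working concentration. Genetic protection with no further drug benefit would support the host pathway, whereas staphopain inhibition with continued drug protection in knockout cells would suggest a bacterial target. I am confident that protection at equal loads is insufficient, though unsure whether staphopain inhibition will occur at these doses.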